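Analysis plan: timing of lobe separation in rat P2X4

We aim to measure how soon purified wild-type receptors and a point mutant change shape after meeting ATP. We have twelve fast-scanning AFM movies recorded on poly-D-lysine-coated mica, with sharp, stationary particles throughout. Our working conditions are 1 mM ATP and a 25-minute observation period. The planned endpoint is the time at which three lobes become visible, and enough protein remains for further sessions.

Such steady movies arise because polylysine grips the receptors, which may also restrain their subunits or sequester ATP. A response taking seconds can then take minutes, so these recordings will not supply our endpoint.

We will treat uncoated mica with 1 M KCl for 30 minutes, rinse into calcium-free buffer, adsorb receptors, and photolyze 200 µM caged ATP while scanning. Particles will wander, so we will locate, align and average about ten per time point for each variant. Because the surface's role is not firmly isolated, we will also compare both supports at identical pH and ATP delivery.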